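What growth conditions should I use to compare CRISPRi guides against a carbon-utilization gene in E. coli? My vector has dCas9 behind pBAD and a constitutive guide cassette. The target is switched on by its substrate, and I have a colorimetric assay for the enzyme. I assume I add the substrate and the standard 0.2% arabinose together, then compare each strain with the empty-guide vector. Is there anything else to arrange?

Make zero arabinose your working condition. The pBAD promoter leaks, and that small supply of dCas9 can be enough for knockdown of around 100-fold.

The standard dose can turn down a catabolite-sensitive target on its own. Poor guides then look effective, and although an empty-guide culture given the same sugar reveals the problem, you still have too little signal to rank them.

First grow the empty-guide strain with and without substrate, plus a few promising guides with substrate, all free of additional sugar. Choose guides against the non-template strand in roughly the first 500 coding bases. Calculate knockdown as induced control activity divided by guide activity, with both corrected for cell density. Proceed if the control induces strongly and good guides cancel most of that rise. Only if all are weak should you try very low arabinose doses, working upward and rejecting any that depress the control.

The evidence comes from gusA, so check your own gene by assaying the control with and without arabinose. An unaffected target permits ordinary induction. Knockdown at a chosen time requires a tighter promoter.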